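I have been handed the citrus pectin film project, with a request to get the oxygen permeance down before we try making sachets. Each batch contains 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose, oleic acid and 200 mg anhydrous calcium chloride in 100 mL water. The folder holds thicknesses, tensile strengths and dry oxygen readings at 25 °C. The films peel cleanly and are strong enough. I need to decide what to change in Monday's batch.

More calcium risks cracking, so I'll change its counter-ion. Chloride pulls the pH to about 3.5, pectin's pKa, leaving only half the carboxyls ionized. Propionate lifts it to around 4.8 and should lower oxygen permeance, probably because calcium finds more carboxylates to bridge. For equal moles, I need 200 × 1.68 = 336 mg anhydrous calcium propionate.

Results differ between labs, so I'll cast replicates with both salts, record their casting pH, and compare permeance multiplied by thickness at the humidity our sachets will face.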